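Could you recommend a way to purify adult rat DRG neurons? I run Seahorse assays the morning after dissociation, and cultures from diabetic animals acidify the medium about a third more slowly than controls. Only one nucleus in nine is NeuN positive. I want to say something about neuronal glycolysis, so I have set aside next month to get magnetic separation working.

You may not need that month. Counting glia and assuming they are highly glycolytic can badly exaggerate their output. In overnight cultures they can add very little to either acidification or oxygen use, probably because they are tiny beside the neurons. Separation could also cost you your largest neurons. The evidence is narrow, so try this with diabetic and control rats first.

1. Seed extra wells on bare plastic. Soon afterward, rinse them several times with medium. Most neurons lift off while other cells hold on. Adjust the delay and rinsing by staining.
2. Run them beside unrinsed wells the following morning with matching injections.
3. Count with NeuN and DAPI. A quiet well is informative only if plenty of non-neuronal cells remain.
4. Divide the rinsed wells' background-corrected rate by their non-neuronal count, multiply by the unrinsed wells' non-neuronal count, and divide by the corrected unrinsed rate. Do this for both signals, resting and stimulated.

If that fraction is far too small to account for your deficit, skip the magnets. Also compare neuronal percentages between groups, since fewer neurons could mimic slower glycolysis.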